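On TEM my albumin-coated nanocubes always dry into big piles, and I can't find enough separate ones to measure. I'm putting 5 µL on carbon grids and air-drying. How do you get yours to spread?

Glow discharge the grids and wick off the drop instead of letting it dry. Stored carbon is hydrophobic, so the shrinking droplet sweeps everything into piles. Try 30 seconds at about 15 mA, then apply 5 µL within 20 minutes. Leave it for one minute, blot from the edge with filter paper and air-dry. Prepare your current concentration alongside 1:10 and 1:50 dilutions in water, since overloading is the next likeliest cause.

If the piles sit in a gray film or among crystals, free albumin or salt is contributing. Touch the loaded grid to two drops of water before the final blot, or gently pellet and resuspend the sample in water first.

Clumps that survive all this may already exist in suspension, which DLS will quickly show. In that case, try a minute or two in a cool sonic bath. Without a glow discharger, or if too few cubes stick, treat the grid with 0.01% poly-L-lysine for five minutes and rinse. It holds albumin coatings, which are negatively charged at neutral pH.

Aim to measure 200 or more cubes across several grid squares. Touching cubes count if their edges are clear, and unstained images give you the core size, as albumin barely shows.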